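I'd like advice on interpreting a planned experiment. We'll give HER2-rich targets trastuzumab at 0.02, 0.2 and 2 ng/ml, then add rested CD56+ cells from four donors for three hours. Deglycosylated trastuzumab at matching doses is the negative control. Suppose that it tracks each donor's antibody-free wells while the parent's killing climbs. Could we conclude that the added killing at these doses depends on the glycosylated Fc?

Your zero rests on a small modification, and those often leave some function behind. One chloride channel mutant supposedly has its slow gate held open, yet it closes often enough to bias recordings. To mislead you, though, the leftover function must be large enough to register under your conditions.

With primary cells, deglycosylated trastuzumab starts to register near 10 ng/ml and reaches about 40% of the parent's lysis by 1 µg/ml, even though binding and NK92 assays show nothing. At those doses it is a weak antibody and a poor blank.

Your series ends at 2 ng/ml, below that rise, and matching antibody-free wells with your own effectors is exactly what qualifies a control as silent. Keep it as your negative control, and draw your conclusion for the doses tested.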